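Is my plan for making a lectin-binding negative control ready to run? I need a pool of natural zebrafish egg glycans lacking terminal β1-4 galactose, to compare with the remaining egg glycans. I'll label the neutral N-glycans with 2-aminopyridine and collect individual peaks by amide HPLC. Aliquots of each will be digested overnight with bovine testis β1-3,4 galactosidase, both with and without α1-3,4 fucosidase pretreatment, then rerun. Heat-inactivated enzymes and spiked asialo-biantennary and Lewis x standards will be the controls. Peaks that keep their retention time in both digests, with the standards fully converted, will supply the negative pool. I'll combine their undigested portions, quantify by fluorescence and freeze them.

The pool is defined by what the enzymes fail to remove, so it depends on every terminal β1-4 galactose being about as removable as those in your standards. Inactive enzyme would be exposed by incomplete conversion, and inhibitors in a fraction would be too, because the standards are spiked in. Ordinary Lewis x, where fucose shields the galactose, is covered by the pretreatment. Losing a hexose normally gives a clear shift on an amide column, so unnoticed cleavage is a lesser concern.

Both standards, however, present galactose attached to GlcNAc. Fish egg glycans can also carry β1-4 galactose attached to another galactose, and in zebrafish this includes the extended Lewis x structure Galβ1-4Galβ1-4(Fucα1-3)GlcNAc. The outer residue is a terminal β1-4 galactose in a setting neither standard tests. Galactosidase activity depends on the underlying sugar and nearby branches, and the extension may also hinder the fucosidase. I cannot be sure that your preparations will leave this structure intact, but if they do, it will keep its retention time in both digests while the standards convert perfectly. You would then put the very feature you want to exclude into the negative pool, possibly in quantity, and any resulting lectin binding would look nonspecific.

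Longer digestion would not resolve this, since an unmoved peak would remain ambiguous. The candidates need positive identification, which is easiest while they are still separate. Amide chromatography separates largely by size, so one peak may also contain several structures.

Keep the labelling, fractionation and digests, but before combining anything, run mass spectrometry with fragmentation on an aliquot of each resistant peak. Pool those identified as oligomannose glycans or as structures whose antennae end in bare GlcNAc. Leave out any with hexose on an antennal GlcNAc, especially a fucosylated antenna carrying two hexoses, and keep mixed or unassignable peaks out of both comparison groups. With that added selection step, you can quantify and freeze the pool as planned.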